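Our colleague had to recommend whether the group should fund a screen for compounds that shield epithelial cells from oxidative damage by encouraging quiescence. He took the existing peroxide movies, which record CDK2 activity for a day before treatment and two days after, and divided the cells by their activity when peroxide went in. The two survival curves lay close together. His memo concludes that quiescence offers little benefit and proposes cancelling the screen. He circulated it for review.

These curves cannot justify cancellation. Peroxide may have driven most of the cycling group into quiescence, leaving him comparing two largely quiescent populations. He should follow CDK2 through the remaining frames and plot survival separately for previously quiescent, newly quiescent and persistently cycling lineages. If both quiescent classes outlast the third, even when survivors are classified at a fixed later time and followed from there, the screen's premise stands. Before funding it, check that p21-knockout cells, which cannot pause spontaneously, lose more viability to peroxide than wild-type cells, each relative to vehicle.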